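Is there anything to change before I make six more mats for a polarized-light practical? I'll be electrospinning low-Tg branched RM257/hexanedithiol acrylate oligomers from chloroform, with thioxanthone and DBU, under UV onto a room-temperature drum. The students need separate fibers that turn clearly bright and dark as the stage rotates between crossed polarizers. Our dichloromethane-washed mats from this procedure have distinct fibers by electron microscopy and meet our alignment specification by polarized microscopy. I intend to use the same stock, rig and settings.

No, go ahead with the procedure you have.

Collector temperature becomes an issue with these soft, UV-cured oligomers when the washed fibers are poorly defined or their mesogens are not aligned well enough for the job. People tend to keep the drum cool in the hope of limiting fusion and relaxation, whereas warming it to around 50 °C with an infrared lamp improves both properties in this formulation.

What settles your case is that your washed mats already have distinct fibers and meet your alignment specification. Those are the two things the lamp would be there to improve, and you have evidence for each from the appropriate microscope. Since that evidence comes after the solvent wash, it describes the material your students will actually handle. Unheated collection is a reasonable choice wherever it already delivers good mats, and you are changing neither the material nor the equipment.

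Spin all six on the room-temperature drum, wash them in dichloromethane as usual, and mount them for the practical.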